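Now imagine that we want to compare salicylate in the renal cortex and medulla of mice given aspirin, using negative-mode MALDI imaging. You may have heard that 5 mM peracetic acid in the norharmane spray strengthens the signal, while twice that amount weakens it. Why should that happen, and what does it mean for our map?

The effect is real. With salicylate spotted on kidney, 1 mM changes little, 5 mM roughly doubles the signal, and 10 mM leaves half the plain signal or less. The cause is less certain. Crystals are finest and look most uniform at 5 mM, which probably helps, but the additive might instead alter ionization and change the crystals incidentally.

So we judge by signal. We spot equal standards on undosed cortex and medulla, confirm over repeated sprays that 5 mM beats plain matrix, and hold that dose for every map.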